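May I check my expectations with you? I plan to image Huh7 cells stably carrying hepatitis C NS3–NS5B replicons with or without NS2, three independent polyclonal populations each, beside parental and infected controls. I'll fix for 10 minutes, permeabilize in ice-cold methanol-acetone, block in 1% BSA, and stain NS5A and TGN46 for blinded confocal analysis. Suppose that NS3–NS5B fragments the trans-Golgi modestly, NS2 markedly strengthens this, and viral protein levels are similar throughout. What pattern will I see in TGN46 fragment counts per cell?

Let's begin with the cells that survive selection. Replicons persist in a permissive subset of Huh7 cells, so we might be selecting unusual Golgi structure too. With one clone per construct, that would be a serious concern. Here we have three independent polyclonal populations each, so clonal quirks should largely average out. To mimic a marked NS2 effect, selection would have to favour cells with fragmented Golgi repeatedly and for only one construct. With similar viral protein levels, that is unlikely.

Now we ask what fragment counting relies on. It works best in flat cells with a compact Golgi, where dispersal produces separately resolvable objects. Huh7 cells are adherent and reasonably flat, though their trans-Golgi varies in shape and fragments naturally during mitosis. That gives us a baseline of several objects and some spread. It would have to be almost fully dispersed already to hide a marked increase, which we would not expect in interphase cells, and our parental control measures that baseline directly.

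We also rely on the marker staying in place. Methanol-acetone extracts lipids, which would matter for a lipid probe or for lipid droplets. TGN46, however, is an integral membrane protein, expressed in these human cells and retained by ordinary fixation followed by solvent treatment. Any shrinkage should be shared across groups and is unlikely to reorder them.

We should therefore see the fewest TGN46 fragments in parental cells, with staining concentrated beside the nucleus, a modest increase in NS5A-positive NS3–NS5B cells, and a clearly larger increase in NS2–NS5B cells. Infected cells also make NS2, so they should show high counts, probably near the NS2-containing replicon, although we cannot assume an exact match. Individual cells will overlap, but the ordering should recur across the independent populations.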